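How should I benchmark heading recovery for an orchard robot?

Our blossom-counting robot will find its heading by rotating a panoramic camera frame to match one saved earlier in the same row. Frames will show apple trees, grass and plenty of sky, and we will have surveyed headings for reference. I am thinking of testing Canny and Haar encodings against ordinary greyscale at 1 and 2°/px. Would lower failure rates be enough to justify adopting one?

Only if they also beat pixels with the sky adjusted. In simulated tussock grassland with level, clear views, setting the sky to zero lifts greyscale from roughly the bottom of the ranking to a tie with Canny, above wavelets, at 1°/px. Your test would miss any similarly cheap gain.

For real trees and skies, pick the baseline this way. Make a sky mask and look at it, checking whether it picks up white blossom or misses dark cloud. Collect a few dozen frames with surveyed headings, far enough from the saved positions to produce some failures. Count errors above 22.5° for ordinary greyscale, sky filled with zero, and sky filled with the mean terrain intensity. Apply each treatment to saved and live frames alike, and keep whichever fails least, as zero won't necessarily win.

In the full benchmark, show raw and adjusted pixels together. Include 5° and 10° of pitch and roll and a partly blocked view, since these can reorder the encodings. Adopt Canny or Haar only if it beats the stronger pixel option at the same resolution, under the conditions your robot will meet.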